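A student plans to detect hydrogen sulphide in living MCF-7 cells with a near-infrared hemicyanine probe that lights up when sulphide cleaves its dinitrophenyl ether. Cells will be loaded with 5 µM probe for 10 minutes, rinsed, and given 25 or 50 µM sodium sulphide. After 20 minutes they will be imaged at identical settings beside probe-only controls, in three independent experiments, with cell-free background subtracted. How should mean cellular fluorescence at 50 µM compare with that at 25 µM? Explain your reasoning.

Mean fluorescence should be higher at 50 µM than at 25 µM, and both should exceed the probe-only controls.

Sodium sulphide forms H₂S and HS⁻ in the medium, and H₂S readily enters cells. There, HS⁻ removes the quenching dinitrophenyl group and releases the fluorescent hemicyanine. More sulphide makes this reaction faster, so more dye is released within the same 20 minutes.

Could glutathione and cysteine produce the signal instead? Glutathione is present at millimolar levels, but it is bulkier and mostly protonated at cellular pH, and it generally cleaves these ethers much more slowly than HS⁻ does. To hide the difference, cellular thiols would have to consume most of the probe within this short experiment, which is unlikely. All groups also have the same cells, loading and timing, so any thiol contribution is a shared baseline measured by the controls.

The extra brightness at 50 µM therefore reflects the added sulphide. It need not be double, because the baseline contributes to both readings and the response flattens as probe is consumed.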